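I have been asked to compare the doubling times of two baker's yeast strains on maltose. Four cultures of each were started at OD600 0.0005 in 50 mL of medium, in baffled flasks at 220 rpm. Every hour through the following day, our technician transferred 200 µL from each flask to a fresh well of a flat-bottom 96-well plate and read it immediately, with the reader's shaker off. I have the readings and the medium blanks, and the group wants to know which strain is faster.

That is a thin start, so I should think about where the cells grew. When so few yeast grow in a stationary well, they sink and divide into separate microcolonies. The beam covers only part of the floor, and replicates disagree according to where the colonies happen to lie. For that arrangement I would want a starting OD600 near 0.01 in 200 µL, to get a continuous lawn.

These cells, however, did their growing in swirling flasks. Each well held a fresh suspension just long enough to be read, so no colonies could form there. The inoculum is fine, and the ordinary analysis applies.

I will subtract the blanks and plot the natural log of OD against time for each flask. I will fit a line to the straight stretch, using readings clearly above background and within the reader's linear range. The doubling time is ln(2) divided by the slope. That gives me four estimates per strain, from which I will report the difference in means and its confidence interval.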